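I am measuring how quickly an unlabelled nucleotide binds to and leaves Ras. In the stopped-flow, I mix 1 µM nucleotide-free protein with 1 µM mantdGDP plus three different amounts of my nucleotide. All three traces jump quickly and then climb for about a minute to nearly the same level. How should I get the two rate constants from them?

First record a full minute with mantdGDP alone. Roughly a quarter of nucleotide-free Ras can behave as though it must slowly convert before binding, and assigning that climb to competitor release would distort both constants. This state is inferred from fits, so test your preparation.

Fit the control to one-step binding by numerical integration, which accounts for the normal equimolar tail. If an extra rise remains, add a reversible step between non-binding and competent protein, starting at equilibrium. Then fit all four traces together, including both binding reactions and sharing every constant.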